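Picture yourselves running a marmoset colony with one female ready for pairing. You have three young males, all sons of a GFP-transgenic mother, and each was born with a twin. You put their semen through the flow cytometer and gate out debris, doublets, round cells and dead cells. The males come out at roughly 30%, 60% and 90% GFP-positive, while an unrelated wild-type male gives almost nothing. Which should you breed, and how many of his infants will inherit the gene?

You cannot say yet, because you have not shown that any of them is a carrier. Marmoset twins swap blood stem cells in the womb, so a carrier's wild-type brother can test positive in blood and skin. Even his sperm can glow without detectable transgene DNA. The evidence for that last effect is slim and its mechanism unproven, so check each male's DNA yourselves.

Grow his skin fibroblasts, freeze them, thaw them, and culture them for at least five more days to deplete blood-derived cells. Alongside, treat cells from a female with a male twin. Her culture should end up negative for the Y-linked gene SRY.

Now run transgene PCR on his fibroblasts and sperm, with a host-gene control and known positives and negatives. Breed a male positive in both. Two negatives mean you should expect no transmission, however bright he looked. Repeat weak or conflicting results with purified sperm.

Only now do the arithmetic. One inherited, hemizygous insertion goes to half his infants, even if nearly all his sperm glow, because developing spermatids share protein.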